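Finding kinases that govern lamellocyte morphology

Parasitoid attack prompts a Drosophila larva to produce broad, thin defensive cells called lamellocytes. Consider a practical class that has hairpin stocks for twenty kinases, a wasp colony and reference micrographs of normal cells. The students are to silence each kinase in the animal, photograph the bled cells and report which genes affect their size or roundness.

The most consequential choice is the driver, and the one to use is Tep4-Gal4. Its reputation as a progenitor marker obscures its activity in mature lamellocytes, where it can deplete a protein while sparing plasmatocytes. More familiar lines invite missed or ambiguous hits: atilla-Gal4 is weaker and begins later, and Hemese-Gal4 acts in plasmatocytes as well.

Raise crosses to at least two hairpins per kinase at 25°C, with luciferase RNAi as the baseline. Include frl, Rac2 or Cdc42 RNAi, and proceed only if it yields stellate cells. The customary WAVE and Arp2/3 controls deform plasmatocytes but leave lamellocytes apparently normal.

Allow hemocytes from infested third instars to settle for an hour on coverslips coated with 0.5 mg/ml concanavalin A. After fixation, label actin and Atilla, then determine area and circularity (4π × area / perimeter²).

Protein loss has been demonstrated for Frl and WAVE, so a negative kinase result needs its own antibody check. A kinase required in progenitors may reduce lamellocyte numbers and should then be reexamined with a later driver.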